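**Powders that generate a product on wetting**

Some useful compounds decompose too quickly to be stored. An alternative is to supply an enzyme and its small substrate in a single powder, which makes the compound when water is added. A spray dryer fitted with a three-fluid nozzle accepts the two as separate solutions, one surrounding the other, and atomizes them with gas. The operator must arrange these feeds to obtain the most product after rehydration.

Assign the substrate to the central channel and the enzyme to the surrounding one. With mild heat and a protective carrier, premature conversion can matter more than enzyme damage. Large proteins tend to collect at the surface, which solidifies first, while small molecules diffuse inward. An enzyme placed centrally for protection therefore probably keeps consuming substrate in the last liquid remaining. With alliinase, expect that choice to waste at least a fifth of the yield. Assay both arrangements for other pairs, since similar molecular sizes, slow reactions, or surface-sensitive enzymes may erase the advantage.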